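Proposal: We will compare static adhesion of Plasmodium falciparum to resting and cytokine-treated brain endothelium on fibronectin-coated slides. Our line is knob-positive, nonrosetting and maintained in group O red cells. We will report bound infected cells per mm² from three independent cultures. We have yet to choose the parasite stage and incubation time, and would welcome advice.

Review: Your count depends on an exposed binding surface, so I considered whether anything could obscure it. An oxidized protein can nearly disappear from an immunoblot, probably because its antibody site is masked. Something similar may happen when infected cells gather uninfected ones into rosettes. Such lines can need overnight coculture from unpurified rings and gravity washing on an inverted slide, since purified mature stages clump. Reports are mixed, so anyone using those lines should compare both starts.

That shielding requires rosettes, however, and your line makes none. Use the standard short assay. Add pigmented trophozoites for one hour at 37°C, wash resting and treated monolayers identically, then fix, stain and count at least ten fields chosen in advance.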